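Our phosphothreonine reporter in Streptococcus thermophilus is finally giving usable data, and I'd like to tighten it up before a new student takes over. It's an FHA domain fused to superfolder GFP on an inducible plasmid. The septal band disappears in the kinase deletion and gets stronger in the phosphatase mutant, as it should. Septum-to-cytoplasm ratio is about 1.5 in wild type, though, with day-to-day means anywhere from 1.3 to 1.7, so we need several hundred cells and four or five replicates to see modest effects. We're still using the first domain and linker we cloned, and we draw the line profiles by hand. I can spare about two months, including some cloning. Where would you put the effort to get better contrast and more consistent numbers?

I'd put most of the effort into expression level and automated analysis, then try one small round of cloning. Your controls show that the reporter works.

1. Automate the measurements in the first two weeks. Segment with Omnipose or MicrobeJ, subtract background and compare cells at matched division stages, locating septa independently of GFP. Reanalyzing old images will show how much scatter came from hand drawing.
2. Titrate the inducer at the same time and plot each cell's ratio against its brightness. If dimmer cells have better contrast, unbound sensor is the limit, so lower expression and integrate a single copy to reduce variation.
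3. Spend weeks 3 to 6 on a tandem FHA, which is my best bet for stronger binding, plus two other domains and one longer linker. Recode the repeat to limit recombination. Rank them by the difference between wild type and the kinase deletion, and reject any that alter growth or shape, since tight binders can shield sites from the phosphatase.
4. Fix the harvest OD, induction time and time on the pad. Use buffered medium and a consistent brief aeration, because GFP dims in acid and needs oxygen to mature.

Keep the last two weeks for the student to repeat the protocol on three days. Include wild type and the kinase deletion every session and compare within days, as more cells won't remove day effects.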